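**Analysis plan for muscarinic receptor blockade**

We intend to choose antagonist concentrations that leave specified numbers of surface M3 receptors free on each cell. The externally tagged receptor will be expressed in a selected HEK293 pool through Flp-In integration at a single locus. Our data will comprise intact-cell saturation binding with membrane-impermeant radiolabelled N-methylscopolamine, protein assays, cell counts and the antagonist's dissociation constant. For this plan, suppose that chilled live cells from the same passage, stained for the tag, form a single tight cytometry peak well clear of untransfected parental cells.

We will treat every cell as carrying the mean number of surface receptors. That treatment fails for pools with a wide spread, such as HEK293 Flp-In pools expressing GPR18, in which strong expressers grow alongside cells with no detectable receptor. Here the single tight peak above the parental signal shows that the cells are positive and similar. Both the live stain and the radioligand report surface receptor, so that uniformity applies to the quantity we need.

The analysis will run as follows.

1. We will subtract nonspecific binding, measured with excess atropine, from total binding at each radioligand concentration.

2. We will fit specific binding to B = Bmax × L/(Kd + L). Here L is free radioligand concentration, Kd is its dissociation constant, and Bmax is binding capacity in fmol per mg of total cell protein.

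3. We will divide total protein by cell number in the same preparation to obtain P, in picograms per cell. The protein basis must match that of Bmax, since mixing membrane protein with whole-cell protein would distort every later figure.

4. We will calculate surface receptors per cell as M = 0.602 × Bmax × P. The constant combines Avogadro's number with the unit conversions.

5. For a reversible antagonist at equilibrium, with no agonist present, we will calculate free receptors as R = M/(1 + A/Kb). In this expression, A is free antagonist concentration and Kb is its dissociation constant.

6. We will solve for each desired R using A = Kb × (M/R − 1). Leaving a quarter of the receptors free, for instance, takes three times Kb.

7. We will carry the uncertainty in M and Kb through to each concentration.

We will then prepare the antagonist dilutions from these values, using one M for the whole pool.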